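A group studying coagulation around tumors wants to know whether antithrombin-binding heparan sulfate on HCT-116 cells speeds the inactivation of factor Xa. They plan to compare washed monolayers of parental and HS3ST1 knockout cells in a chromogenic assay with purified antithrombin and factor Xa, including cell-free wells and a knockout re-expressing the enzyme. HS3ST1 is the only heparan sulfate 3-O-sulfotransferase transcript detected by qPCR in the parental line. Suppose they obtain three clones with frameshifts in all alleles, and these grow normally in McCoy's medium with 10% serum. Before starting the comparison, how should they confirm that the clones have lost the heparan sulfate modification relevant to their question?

Frameshifts in every allele make loss of the enzyme likely, and with no other 3-O-sulfotransferase transcript detected, there is no obvious substitute. Still, an altered reading frame can occasionally leave some activity, and a related enzyme could rise in an individual clone. The confirmation should therefore look at the surface product, which sequencing and transcript measurements cannot do.

The relevant product is a rare 3-O-sulfated sequence that binds antithrombin tightly. Routine disaccharide analysis is poorly suited to it, because these sites resist complete lyase digestion, and a general heparan sulfate antibody should stain cells with or without them. Binding of labeled antithrombin asks the right question directly, and it is independent of the factor Xa readout they later want to interpret.

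Serum contains bovine antithrombin that could occupy some sites, but all the lines share the medium, and the binding is reversible, so ordinary washing should suffice. Borrowed heparan sulfate from serum is unlikely to provide much stable surface signal. Normal growth says little either way, since cultured cells need not depend on this modification.

What could mislead is that each knockout descends from a single cell, while the parent is a mixed population. A clone that happens to display less heparan sulfate overall would bind less antithrombin for the wrong reason. Three clones make a shared accident unlikely, and the planned re-expression will address causation, but overall abundance is easy to measure alongside binding.

I would run flow cytometry with fluorescent antithrombin on live parental cells and all three clones, detached with EDTA to preserve proteoglycans and stained at physiological salt. Include two controls, heparin lyase treatment to define background binding and a general heparan sulfate stain to show that the chains remain. If parental binding is clearly above background and the clones fall to it while retaining their chains, I would be confident that the relevant modification is lost and start the comparison.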